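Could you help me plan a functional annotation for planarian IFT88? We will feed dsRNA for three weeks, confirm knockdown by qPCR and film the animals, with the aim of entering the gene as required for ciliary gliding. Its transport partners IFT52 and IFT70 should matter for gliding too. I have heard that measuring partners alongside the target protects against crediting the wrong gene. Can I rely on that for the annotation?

Measure IFT52 and IFT70, by qPCR and staining against control-fed animals, before annotating. Target-only validation misses any partner loss, which can be large: Rbp RNAi costs fly larval motor neurons about half their unc-13 mRNA, though planarians may differ. With replication sufficient for a 30–50% drop, the check will show whether those partners fall substantially. It cannot say which loss slows gliding. If the confidence intervals exclude meaningful mRNA and protein losses, enter IFT88 as the leading explanation. If either partner falls, enter the defect as a combined perturbation.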